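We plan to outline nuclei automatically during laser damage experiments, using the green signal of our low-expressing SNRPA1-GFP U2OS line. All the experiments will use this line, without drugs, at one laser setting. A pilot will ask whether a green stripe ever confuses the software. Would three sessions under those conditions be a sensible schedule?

You are looking for relocation of a protein that is largely employed elsewhere, and when two claims fall on one total, what goes to one is denied the other. The arithmetic resembles that of software estimating two similar immune cell types in a tumour, where shared signal credited to one is lost to its neighbour. Here, splicing probably leaves little SNRPA1 free, so a faint stripe would understate its ability to bind damage.

However, you are asking only what your software will see. Any shortage of free protein will be the same in the pilot and the experiments, so it cannot mislead you. Run the three sessions untreated, on separate days, and compare the automatic outlines with hand-drawn ones.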